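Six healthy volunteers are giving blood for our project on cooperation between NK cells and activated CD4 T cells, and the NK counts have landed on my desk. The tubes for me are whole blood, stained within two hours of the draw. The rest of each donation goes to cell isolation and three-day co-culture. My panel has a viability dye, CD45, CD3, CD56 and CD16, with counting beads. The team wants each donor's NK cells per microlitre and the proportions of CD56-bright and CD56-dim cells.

Given the project, I stopped to consider whether excluding CD3 is safe. It causes trouble once NK cells have been cultured in direct contact with activated T cells. They can then carry acquired CD3 and a little CD4, and have to be found by a dye applied beforehand or by positive NK markers. My tubes, though, are stained straight after the draw and never enter culture. The conventional CD3−CD56+ definition is right for them. In fresh blood, cells with both CD3 and CD56 are generally real T cells, and I want them out of my count.

I'll go ahead with the standard procedure.

1. I will mix each sample gently and pipette an accurately measured volume, since any volume error carries through to the concentration.
2. I will stain with the panel, lyse the red cells and add a known number of beads. I will avoid washing, which would lose cells.
3. I will set compensation with single-stained controls and use a fluorescence-minus-one control if the CD56 boundary is unclear.
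4. I will count the beads in their own gate, then select live single lymphocytes using scatter, CD45 and the viability dye.
5. I will plot CD3 against CD56 and take the CD3-negative, CD56-positive population.
6. Within that population, I will plot CD56 against CD16 to separate the CD56-bright cells, which have little or no CD16, from the CD56-dim cells, which mostly have plenty. Each subset will be expressed as a percentage of NK cells.
7. I will calculate NK cells per microlitre as (NK events/bead events) × (beads added/microlitres of blood).

The team will get one row per donor, showing the concentration and the two subset percentages. I have no reason to add a tracking dye or widen the CD3 gate for these samples, and the panel I was given will answer the question.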